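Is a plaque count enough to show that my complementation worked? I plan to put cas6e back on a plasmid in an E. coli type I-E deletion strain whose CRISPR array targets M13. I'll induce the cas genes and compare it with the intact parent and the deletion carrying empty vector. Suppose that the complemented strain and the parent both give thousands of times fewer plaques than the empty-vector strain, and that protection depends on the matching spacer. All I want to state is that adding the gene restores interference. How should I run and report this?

Plaque counts reliably reveal strong interference, although weak interference can leave them unchanged. The trouble arises when someone sees no protection and declares a variant inactive. In E. coli type I-E, a cas6e deletion given ready-made guides can look unprotected and still reduce transformation by a target plasmid about tenfold.

Your claim rests on a large, spacer-dependent fall in plaques. Whatever makes plaquing overlook weak activity, it has not overlooked the activity of your complemented strain. The ordinary assay answers your question, and you can run it as planned.

1. Grow the complemented strain, the empty-vector deletion and the intact parent with the appropriate antibiotics and the same induction. Treat the cultures for your spacer comparison in the same way.
2. Make one tenfold dilution series of your M13 stock, so that every strain receives the same phage preparation.
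3. Mix measured volumes of the dilutions with cells and soft agar containing the inducers. Pour the overlays and incubate them together.
4. Count plates with well-separated plaques. Calculate each titre as the plaque count divided by the product of the volume plated in millilitres and the dilution, expressed as a fraction.
5. Divide each titre by the titre on the empty-vector deletion to obtain the efficiency of plating. Where a strain gives no plaques at all, report its value as below the detection limit.
6. Repeat with independent cultures as you normally would, and plot the individual values on a logarithmic axis.

Put the complemented strain next to the parent in the figure, so that readers can see how closely their protection agrees. With the counts you describe, state that supplying cas6e restores strong, spacer-dependent interference against M13, and give the efficiencies of plating as your evidence.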